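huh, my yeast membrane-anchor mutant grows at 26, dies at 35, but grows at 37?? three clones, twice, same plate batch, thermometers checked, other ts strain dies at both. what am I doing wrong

Probably nothing. Heat sensitivity needn't worsen with temperature, and some boi1 mutants lacking BOI2 behave just like yours. The suspected reason is that PI(4,5)P2 rises at 37°C and helps a weakened PH domain hold the membrane. That could apply if your anchor binds lipids. For a GPI anchor mutant, I'd suspect rescue by heat shock or cell wall stress responses.

I'd test in this order:

1. Swap the incubators' settings and spot tenfold dilutions from one culture, with wild type on every plate. Bag the plates to equalise drying, and add 30, 33 and 38°C if you can. If death follows the incubator, suspect drying, fumes or temperature cycling.
2. Look at how it grows at 37°C. Similar colony numbers to 26°C mean the whole population survives, whereas scattered colonies suggest suppressors. Retest a few at all three temperatures. The original pattern should return if they've merely adapted.
3. If it binds lipids, overexpress the lipid kinase Mss4 at 35°C. Even partial rescue supports the PI(4,5)P2 idea, without proving it.
4. Try 35°C with 1 M sorbitol, and separately after two hours at 37°C. Sorbitol rescue points to a wall defect, while rescue by preheating suggests an induced response, although brief protection may not yield colonies.

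If the pattern holds, complement with the wild-type gene or backcross, since all three clones could share a second mutation. Then use 35°C as your restrictive temperature, and recheck the profile whenever the construct changes. Include an empty-vector control in suppressor selections, because upward drift could mimic rescue.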